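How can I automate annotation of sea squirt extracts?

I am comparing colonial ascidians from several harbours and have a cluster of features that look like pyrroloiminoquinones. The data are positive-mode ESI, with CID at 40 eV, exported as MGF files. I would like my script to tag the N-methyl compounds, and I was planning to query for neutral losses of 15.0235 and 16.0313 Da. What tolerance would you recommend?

**Best answer**

No tolerance will make that query specific. Pyrroloiminoquinones lacking methyl groups can also eject •CH₃ and CH₄, seemingly after the core rearranges, so your false hits would have exactly the right mass.

Have the script correct for mass bias measured on known compounds, assign precursor formulas, and sort by class. For example, HCN and CH₃NO losses suggest unbranched makaluvamines. Then test for +14.0157 Da relative to the unmethylated parent, in the precursor and the core-bearing fragments together. For the protonated makaluvamine core, the pair is m/z 188.0818 and 202.0975. Add 77.9105 Da for each bromine retained, and inspect hits for O-methyl, S-methyl or side-chain explanations.

Return "putative N-methyl" for consistent formulas and shifts, or for a match to an N-methyl reference spectrum. Return "putatively unmethylated" when those tests support a methyl-free compound, even one that loses •CH₃. Make "unassigned" the default.

This logic has not been validated, and your ascidian compounds may fall outside the known classes. Inject makaluvamines I and A first, and check that only A gets tagged.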